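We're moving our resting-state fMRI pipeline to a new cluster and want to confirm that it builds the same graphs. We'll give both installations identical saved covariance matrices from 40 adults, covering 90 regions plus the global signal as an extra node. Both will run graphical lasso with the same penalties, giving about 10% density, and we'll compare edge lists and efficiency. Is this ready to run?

Your model contains a nuisance variable inside a penalized fit. Such a variable may fail to absorb its nuisance, possibly because the penalty shrinks its connections. In sparse graphical lasso networks, an extra global node leaves the metrics' relationships with head motion unchanged, whereas regressing the signal out beforehand weakens them. Your graphs may well reflect motion.

For that to mislead you, though, you would have to interpret differences between people or scans. You are comparing each matrix with itself on two machines. Whatever motion contributed is identical on both sides, so it cannot make correct installations disagree.

Run it as written, extra node included. Use the same convergence tolerance on both machines, and confirm that the edge lists and efficiencies agree to within that numerical accuracy.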